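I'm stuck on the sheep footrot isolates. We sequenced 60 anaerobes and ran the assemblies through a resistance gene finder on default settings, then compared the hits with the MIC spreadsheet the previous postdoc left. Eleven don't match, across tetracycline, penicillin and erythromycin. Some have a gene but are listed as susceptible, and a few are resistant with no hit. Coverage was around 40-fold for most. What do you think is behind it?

My best bet is a mixture of spreadsheet problems and the limits of a default gene search. Eleven mismatches in up to 180 comparisons isn't alarming, and 40-fold coverage is normally enough. I'd check in this order.

1. The MIC categories may be unreliable. Check isolate IDs, raw values, method and breakpoints. Erythromycin has no standard anaerobe breakpoints, so someone chose that cutoff, and values within one dilution of any cutoff may just be scatter. If the penicillin MICs came from gradient strips, which can read low in fastidious anaerobes, retest any susceptible beta-lactamase gene carriers by agar dilution.
2. The search may miss divergent genes or mutations. Run AMRFinderPlus and CARD RGI, lower thresholds to about 70% identity and 50% coverage, and inspect new hits. Map reads to recover split genes, and check 23S rRNA for macrolide resistance mutations.
3. Detected genes may be broken or weakly expressed. Look for truncations and frameshifts. Use nitrocefin for beta-lactamase hits, and read erm carriers at 48 hours.
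4. Some resistance may be intrinsic. Fusobacterium often has high erythromycin MICs without an acquired gene, so sort mismatches by species.
5. Cultures may be mixed or swapped. Suspect this when one isolate disagrees for several drugs, or the gene sits on a low-depth contig.

Then retest whatever remains from single colonies, with a control strain and a few concordant isolates, extracting DNA from the same culture. Resequence persistent mismatches, and report those that survive as unexplained discordance.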